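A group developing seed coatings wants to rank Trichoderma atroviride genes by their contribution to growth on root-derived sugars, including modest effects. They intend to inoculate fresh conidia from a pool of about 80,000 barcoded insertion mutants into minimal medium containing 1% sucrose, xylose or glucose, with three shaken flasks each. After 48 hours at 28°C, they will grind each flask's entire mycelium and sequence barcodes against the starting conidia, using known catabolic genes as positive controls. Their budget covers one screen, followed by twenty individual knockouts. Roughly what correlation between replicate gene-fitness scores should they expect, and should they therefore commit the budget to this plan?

Eighty thousand insertions across roughly twelve thousand genes gives only a handful per gene, and fewer once intergenic hits are removed. Detecting modest effects therefore requires each barcode to track its own mutant's growth fairly faithfully. Will it, over 48 hours in a shaken flask?

The conidia start as separate individuals, but they germinate at different times, tangle and form clumps or pellets. A germling at the surface has sugar and oxygen, while one buried inside may starve regardless of genotype. A few lucky lineages could contribute much of the DNA. Grinding the entire mycelium avoids sampling one unrepresentative pellet, but it preserves all those accidents of growth.

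Do the mutants even remain separate? Trichoderma germlings and hyphae can fuse, allowing defective nuclei to multiply using their neighbours' gene products. Any sucrose hydrolysed outside the cells would be shared too. Uneven growth adds noise, which three flasks reduce somewhat, whereas sharing shrinks the true differences, which replication cannot restore.

The catabolic controls offer limited reassurance. A mutant that cannot use xylose may stall early and drop out convincingly, while one with a ten percent defect joins a pellet and becomes indistinguishable. Likewise, germination defects could make flasks agree without revealing anything about sugar use.

No dependable correlation follows from the design alone. For modest effects I would plan for weak agreement, perhaps below 0.3 and possibly near zero, although that is a judgement rather than a calculation. Twenty knockouts chosen from such a ranking could largely be wasted.

They should hold the main budget and run a small pilot on one sugar, using three flasks and a few hundred barcoded mutants. It should match the planned inoculum density and conidia per barcode, with untagged parent making up the balance, and include several mutants with mild defects measured in separate culture. If those defects emerge reproducibly above the scatter among barcodes, they should fund the screen. If only severe defects emerge, or none, the money should go to separately grown mutants of a shorter candidate list.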